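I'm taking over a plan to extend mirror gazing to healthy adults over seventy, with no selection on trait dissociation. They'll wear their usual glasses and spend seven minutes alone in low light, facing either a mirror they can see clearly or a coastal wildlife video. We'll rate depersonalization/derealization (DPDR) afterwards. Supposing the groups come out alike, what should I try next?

Poor eyesight is the obvious suspect, but everyone will see the mirror clearly.

I'm more bothered that a single, untested comparator defines zero. Two groups can match because neither changed or because both did. In fruit flies, a disabled version of a synapse-blocking protein can nudge branching as the working version does, perhaps through leftover activity, and it takes flies carrying neither to reveal this.

My wildlife video could be similarly half active. It would narrow the gap, and I might decide that older people resist an induction that actually works.

In young adults, passive nature viewing alone in dim light raises DPDR among average and high dissociators. I can only suspect that it does after seventy. So before lengthening the gazing, I'd add a group reading a factual article for seven minutes in matching conditions. Reading appears to affect DPDR little, though absorption can climb. I'd measure traits on a separate day and rate both states before and after. If the video is the trouble, DPDR should rise with mirror and video while staying roughly level with reading.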